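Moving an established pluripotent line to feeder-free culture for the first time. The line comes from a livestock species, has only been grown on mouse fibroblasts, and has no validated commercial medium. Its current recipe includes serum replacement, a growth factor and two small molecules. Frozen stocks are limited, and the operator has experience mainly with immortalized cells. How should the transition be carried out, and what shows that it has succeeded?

Change the substrate first, then withdraw feeder support gradually, keeping a feeder culture running as insurance. Before starting, test for mycoplasma and bank at least six vials.

Begin with Matrigel or Geltrex, typically diluted about 1:100 and handled cold. Condition the current medium on inactivated feeders for 24 hours, filter it, and add fresh growth factor and both small molecules. Passage healthy colonies at about 70% confluence as small clumps, splitting 1:2 or 1:3 with 10 µM Y-27632 for the first day. Feed daily, since these cells tolerate sparse plating, hard pipetting and overgrowth much less well than immortalized lines.

Once growth is steady, reduce conditioned medium to 75%, 50%, 25% and zero, one step per passage, going back a step if differentiation increases. For an FGF-dependent line, include a parallel well with 20 ng/mL Activin A, which replaces a major feeder signal. If that fails, try N2B27 with 1% low-fatty-acid BSA, FGF2 and Activin A at 20 ng/mL each and 2.5 µM IWR-1. Vitronectin or laminin is preferable when a defined coating matters.

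Success means five to ten passages without feeders or conditioned medium, with steady growth and OCT4 and SOX2 staining comparable to the feeder control. A shift from compact colonies to a monolayer doesn't by itself mean differentiation. Confirm a normal karyotype, differentiation into all three germ layers and recovery from a test thaw before retiring the feeder culture.

Primed cattle lines on vitronectin with FGF2 and Activin A may no longer need IWR-1, which probably counters Wnt from feeders. Results vary between labs, so keep it unless a parallel culture without it passes the same checks.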